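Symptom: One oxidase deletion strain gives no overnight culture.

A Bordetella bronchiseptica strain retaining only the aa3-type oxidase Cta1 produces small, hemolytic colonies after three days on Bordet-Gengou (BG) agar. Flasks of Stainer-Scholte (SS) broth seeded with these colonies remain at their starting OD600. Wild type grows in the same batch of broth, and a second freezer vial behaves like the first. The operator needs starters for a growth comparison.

Likely cause: This strain does not make the direct move from BG into SS broth, although it grows about as fast as wild type once it has been through SS agar. Thawing another vial simply repeats the failing transfer.

Remedy: Insert one plate before the flask.

1. Pour SS containing roughly 1.5% agar and the usual broth supplement.
2. Restreak representative 72-hour BG colonies onto it. Do likewise with 48-hour wild-type colonies.
3. Hold at 37°C and inspect daily, budgeting two to three days.
4. Seed each starter with one of the new colonies and shake at 37°C.
5. Begin the curves at OD600 0.1, using three or more independent starters.

Verification: Set up flasks from BG and SS plates at the same density, with wild-type controls. If only the SS-derived mutant grows, culture history is the likely explanation. If neither does, investigate a real defect. Compare the recovered culture's genome with its parent's to check for suppressors.

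Limits: This remedy rests on a qualitative observation in a single mutant background, and its mechanism is unknown.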